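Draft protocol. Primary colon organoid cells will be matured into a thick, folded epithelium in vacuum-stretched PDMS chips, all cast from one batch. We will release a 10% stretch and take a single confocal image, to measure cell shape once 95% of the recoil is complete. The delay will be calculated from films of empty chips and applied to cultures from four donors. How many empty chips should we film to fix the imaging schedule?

Comments. Variation between PDMS batches would be the usual concern, but you are using only one.

Before choosing a number, notice that the timing comes from a support without the layer it will carry. Stiffness sets how far an assembly stretches, whereas the return time also depends on damping, and a soft layer can supply much of that. If your epithelium does, the images will come too early, and leftover stretch will pass for resting cell shape. More empty chips would only make the wrong delay more precise.

Mature Caco-2 tissue can raise the recoil time constant from about 0.7 to 1.0 s with no visible change in static stretch, probably by this route. That would move your delay from about two seconds to three. Results differ among labs, and for organoid cells this is only a suspicion, so run a pilot first.

1. Confirm that steady strain is linear in pressure on spare mature chips from each donor.
2. Hold 10% stretch until steady, vent abruptly, and film for at least five seconds at ten or more frames per second.
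3. Fit an exponential after any instantaneous jump, repeating releases to estimate scatter.
4. Trypsinize for about an hour, confirm removal, and remeasure with unchanged pneumatics. A clear gap would offer a contact-free measure of integrity, to be checked against junction imaging.
5. Choose replicate numbers from the scatter among seeded chips, and image after three of their longest time constants.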